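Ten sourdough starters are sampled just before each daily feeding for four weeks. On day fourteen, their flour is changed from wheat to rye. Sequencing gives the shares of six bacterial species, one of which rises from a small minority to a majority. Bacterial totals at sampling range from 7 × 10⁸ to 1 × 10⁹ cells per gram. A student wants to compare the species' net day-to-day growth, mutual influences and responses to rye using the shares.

Question 1: When would growth estimates based on shares be untrustworthy?

Answer: Trouble arises when total load fluctuates enough that its variance, after division by the mean, reaches about 1. Growth rates from log-ratio and absolute Lotka-Volterra fits can then disagree completely, although interactions remain fairly consistent and perturbation effects more so. The threshold is a rough guide drawn from scant mouse data.

Question 2: Does the takeover by one species put these starters in that category?

Answer: It does not. A takeover concerns composition, and the warning concerns totals. These totals allow a scaled variance of only about 0.03 at most, so the constant-load assumption is reasonable.

Question 3: How should the student proceed?

Answer: She should fit the ordinary model. After smoothing the shares and choosing a steady, always-present reference, she regresses daily log-ratio changes on the preceding shares and a rye indicator. She tunes ridge penalties on withheld starters and checks that forecasts beat a no-change prediction. She can then interpret all the coefficients, including growth, as differences from the reference.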